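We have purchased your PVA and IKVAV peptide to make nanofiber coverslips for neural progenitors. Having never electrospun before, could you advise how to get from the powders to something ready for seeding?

I'd spin plain PVA, stabilize it with heat and attach the IKVAV afterward, which keeps the peptide accessible to cells. Check that your PVA is at least 98% hydrolyzed, ideally around 85 to 125 kDa, and that the peptide has a free amine.

1. Stir PVA into water at 10% w/v, heat covered at 90 °C for about three hours, then cool and let the bubbles clear.
2. Fix clean, aminosilane-treated coverslips to grounded foil.
3. Start with a blunt 21 gauge needle, 0.5 mL/hour, 15 to 20 kV and a 15 cm gap, at 30 to 50% humidity. Collect for 10 to 20 minutes. Use an interlocked enclosure, get high-voltage training, and switch off and discharge before reaching inside.
4. Inspect a sample under a microscope. Beads usually call for more polymer, and wet spots for less flow.
5. Dry overnight, then heat at 150 °C for about an hour. Soak a spare overnight at 37 °C to confirm that the fibers survive before using any peptide. Secure lifting edges with medical silicone.
6. In a fume hood, activate dry mats with carbonyldiimidazole at about 20 mg/mL in anhydrous acetone for an hour, using glass dishes. Rinse with dry acetone.
7. Immediately add IKVAV at 100 µg/mL in bicarbonate buffer, pH 8.5, and leave overnight in a humid box. Dissolve the peptide in water first, as salts encourage aggregation.
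8. Quench with 0.1 M ethanolamine at pH 8.5 for two hours and wash well. Disinfect in 70% ethanol for 30 minutes, rinse three times in sterile PBS and equilibrate overnight in medium.
9. Seed around 50,000 cells/cm², alongside plain PVA and polyornithine/laminin-coated glass controls.

To avoid separate coupling, spin 10% PVA with 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL IKVAV under fume extraction. Cure in HCl vapor for two minutes in the hood, then immerse directly in 1 M NaOH (corrosive) for 12 hours to retain the peptide. Washing first lets it leach out. Mount afterward, since alkali can loosen mats from glass. Wash with medium until the pH matches fresh medium, disinfect under UV and equilibrate. Retention over weeks is uncertain, so check with fluorescent peptide before long cultures.

If your PVA is partially hydrolyzed or plain mats fail the soak test, crosslink with glutaraldehyde and HCl vapor in the hood, then quench with glycine and wash thoroughly. Should cells attach only to the laminin control, coat the mats with laminin at 10 µg/mL too, since IKVAV alone isn't enough for every line.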